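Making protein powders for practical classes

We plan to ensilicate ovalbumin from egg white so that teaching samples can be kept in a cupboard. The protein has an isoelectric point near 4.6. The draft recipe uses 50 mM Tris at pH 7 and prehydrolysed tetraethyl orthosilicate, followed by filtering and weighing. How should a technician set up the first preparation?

Powder forms as silica aggregates, with or without protein. Some acidic antigens, even fused to basic domains, give essentially none in Tris, so ovalbumin is at risk.

1. Compare 1 mL reactions in Tris and 50 mM glycine at pH 7.4, since glycine can capture such antigens almost entirely.
2. Spin, wash and measure protein in both liquids. Appearance misleads, as magnesium can add solid while most protein remains dissolved.
3. Use Tris if it captures ovalbumin and releases it intact. Failing that, choose glycine if the assays confirm capture.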